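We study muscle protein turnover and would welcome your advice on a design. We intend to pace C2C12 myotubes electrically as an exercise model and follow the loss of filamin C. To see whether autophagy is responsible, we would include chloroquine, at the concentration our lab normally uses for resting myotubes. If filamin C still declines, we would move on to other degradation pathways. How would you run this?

A quick reading of "filamin C still declines" could discard autophagy when you had never blocked it during pacing. In SH-SY5Y cells, electrical stimulation can remove nearly all the LC3-II buildup caused by bafilomycin. That may not extend to myotubes or chloroquine, so treat it as a risk to check, which a dose established at rest cannot do.

Divide one batch of myotubes into paced and sham cultures, handled alike, and give each either chloroquine or vehicle. Pace during the final part of the drug exposure without removing the drug. Collect everything when pacing finishes and probe for LC3-II and filamin C.

Chloroquine must clearly lift LC3-II above vehicle in the shams, or the drug or assay needs attention first. If the lift is clearly smaller in paced cultures, make sure the cells are undamaged, then try changing the dose before changing the blocker. Recheck each attempt, since neither is sure to work.

Should chloroquine prevent the decline, infer lysosomal involvement. Should the decline persist, move on to other pathways only once a clear LC3-II lift holds fully during pacing.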